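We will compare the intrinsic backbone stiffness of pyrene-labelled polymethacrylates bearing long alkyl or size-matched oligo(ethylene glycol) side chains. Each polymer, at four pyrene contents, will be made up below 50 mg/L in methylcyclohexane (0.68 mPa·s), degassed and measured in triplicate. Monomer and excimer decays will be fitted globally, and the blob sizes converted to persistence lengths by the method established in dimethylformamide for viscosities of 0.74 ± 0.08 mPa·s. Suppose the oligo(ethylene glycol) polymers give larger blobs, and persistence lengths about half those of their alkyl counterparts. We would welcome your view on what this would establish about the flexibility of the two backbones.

I start from what a blob measures: the number of repeat units within reach of an excited pyrene during its lifetime. Converting that to persistence length assumes a dissolved, well-solvated chain whose local density is set by backbone bending. Dimethylformamide provides that for oligo(ethylene glycol) polymethacrylates. Methylcyclohexane falls within the viscosity window, but that only matches the solvent's resistance to diffusion.

So I ask whether both polymers remain open coils. Long alkyl side chains are well solvated by methylcyclohexane. Oligo(ethylene glycol) side chains on a polar ester backbone are not, since saturated hydrocarbons are commonly used to precipitate such polymers. I would expect them to dissolve poorly, with whatever does disperse being collapsed or aggregated. Working below 50 mg/L reduces encounters between chains, but cannot prevent a chain collapsing on itself.

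Is that enough to matter? Collapse brings pyrenes far apart along the backbone into contact, and aggregation adds pyrenes from other chains. Both can enlarge the apparent blob, which the conversion reads as flexibility. Halving the derived persistence length is well within what I would expect from such compaction, and it affects only one side of the comparison. Agreement across four pyrene contents would not exclude it, because the side chains drive collapse at every loading. A general solvent effect on pyrene lifetime or excimer efficiency concerns me less, since both families would largely share it.

I conclude that the result would not establish that the oligo(ethylene glycol) backbone is twice as flexible. It would most likely reflect poor solvation, leaving any intrinsic difference unknown. I would repeat the comparison in a solvent good for both, such as tetrahydrofuran with a calibration for its lower viscosity, or o-xylene at about 0.76 mPa·s after confirming solubility. I would check for single, expanded chains by light scattering and attribute to stiffness only a difference that persists there.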